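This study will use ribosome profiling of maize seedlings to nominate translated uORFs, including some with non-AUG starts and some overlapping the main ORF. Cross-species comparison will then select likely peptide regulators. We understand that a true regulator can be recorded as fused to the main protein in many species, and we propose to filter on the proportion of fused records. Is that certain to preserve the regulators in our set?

It is not certain for the whole set. The filter preserves known plant regulatory families, without having been shown to surpass other filters, but non-AUG and overlapping uORFs require their own confirmation. We use it because one flowering-plant regulator, the S-adenosylmethionine decarboxylase uORF, is fused in approximately a quarter of homologous records and would be lost under a ban on widespread fusion.

Nominated uORFs and known regulators will be processed together. Each will be queried by tBLASTx against green-plant RefSeq transcripts with an E-value ceiling of 2000. Eligible transcripts must have a largest ORF matching the corresponding main ORF in frame (E < 0.1). Matches within that ORF, in any frame, will be scored as fused and all others as separate. We will compute fused / (fused + separate) where at least ten transcripts qualify, and set aside values of 0.3 or higher.

Before relying on that threshold, we will confirm that it retains known regulators in our database release, separately for conventional, non-AUG and overlapping uORFs. Results for any class lacking this confirmation will be provisional.

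Retained peptides must show conservation in at least three orders. Median pairwise Ka/Ks, using one sequence per flowering-plant order, must fall below 0.5 and significantly below a simulated null (q < 0.05). Because apparent fragments can pass, protein databases and splice variants will be reviewed. Fusion in a few species will be accepted, and widespread fusion flagged.

Follow-up of flagged and near-threshold candidates will begin with reporters comparing the native leader against one frameshifted through the conserved region and restored to frame before the stop codon. Activity will be normalized to a co-transfected control, then divided by normalized reporter mRNA. Greater mutant translation will indicate sequence-dependent repression, whereas a negative result will not exclude regulation under other conditions.

Within each confirmed class, we will retain conserved candidates below 0.3 and report widely fused or borderline ones as unresolved.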